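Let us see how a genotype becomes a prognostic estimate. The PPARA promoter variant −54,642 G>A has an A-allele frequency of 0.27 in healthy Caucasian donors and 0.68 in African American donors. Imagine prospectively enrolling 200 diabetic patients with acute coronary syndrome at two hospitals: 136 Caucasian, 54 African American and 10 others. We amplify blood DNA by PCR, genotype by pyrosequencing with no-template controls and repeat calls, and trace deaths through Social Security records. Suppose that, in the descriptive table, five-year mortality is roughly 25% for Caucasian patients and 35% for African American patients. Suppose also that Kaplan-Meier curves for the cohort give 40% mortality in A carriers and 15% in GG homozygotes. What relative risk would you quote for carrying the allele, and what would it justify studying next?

Dividing 40% by 15%, we obtain a relative risk of about 2.7. Could ancestry produce this, given that African American patients both carry A more often and have higher mortality? Under Hardy-Weinberg proportions, about 90% of them are carriers, against 47% of Caucasians, so they make up roughly 43% of carriers and 7% of GG patients. If the allele did nothing, we would expect mortalities near 29% and 26%, a ratio of only 1.1. Ancestry mixing therefore explains little of the gap. We quote about 2.7, unadjusted, and the association justifies replication in a larger cohort with clinical covariates, along with tests of whether the variant alters PPARA expression.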